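Dear colleague,

A hasty reader, seeing a mutant of the gene activator EWS/FLI fail on an isolated DNA repeat, would call it dead. Put that repeat back in its natural promoter and the mutant can work well, possibly with help from proteins bound nearby. A minimal test can omit the very support on which an activity depends.

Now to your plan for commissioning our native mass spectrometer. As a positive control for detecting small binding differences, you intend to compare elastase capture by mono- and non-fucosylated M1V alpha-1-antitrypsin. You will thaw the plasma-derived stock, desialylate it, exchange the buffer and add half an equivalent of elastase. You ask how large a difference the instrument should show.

You are also asking a reduced system to reproduce the behaviour of a complete one, and contributions that need the omitted surroundings will go missing. Think of fucose as the repeat, and the glycan's outer sugars as the rest of the promoter.

Expect essentially no difference. You will still see the fucose's 146 Da, but its advantage in M1V disappears with the sialic acids. The likely explanation, though it is only inferred, is that core fucose shifts the sialylated tips relative to the inhibitor's reactive loop. You could spend weeks retuning a sound instrument.

Please use untreated M1V as the positive control, choosing a well-resolved pair of peaks, and keep the fully digested aliquot as the negative. Give both the same elastase dose on three separate occasions. The fucosylated complex-to-free ratio should exceed its partner's only in the untreated sample. Don't carry these expectations over to another variant or inhibitor without repeating that comparison.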